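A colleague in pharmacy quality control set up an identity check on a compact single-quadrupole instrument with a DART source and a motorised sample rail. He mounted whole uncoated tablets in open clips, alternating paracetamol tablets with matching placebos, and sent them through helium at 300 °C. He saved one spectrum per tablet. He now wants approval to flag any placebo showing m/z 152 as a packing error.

This run cannot support that rule. Even intact tablets can shed under hot gas, as powders and dried leaves do. Particles left in the inlet can give carryover comparable to a real tablet's signal, so a correct placebo could be flagged.

He should clean the interface and repeat the run with each tablet enclosed. Wearing gloves, he should fold a 7 cm cellulose filter circle in half twice, seat the tablet in the cone's tip and clamp it without glue or staples. The paper traps fragments but lets desorbed drug pass.

The rail should stop each tip on the gas axis at a fixed height, with the clip outside the stream and the source 3 cm from the inlet. Reasonable initial settings are positive mode, helium at 3 L/min, 300 °C and a 350 V grid for 30 seconds.

His clips and instrument are untested with this method, and some signal may be lost. He should confirm in triplicate that a known tablet exceeds a signal-to-noise ratio of 3, then check that an empty cone reads blank and the inlet remains free of dust.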